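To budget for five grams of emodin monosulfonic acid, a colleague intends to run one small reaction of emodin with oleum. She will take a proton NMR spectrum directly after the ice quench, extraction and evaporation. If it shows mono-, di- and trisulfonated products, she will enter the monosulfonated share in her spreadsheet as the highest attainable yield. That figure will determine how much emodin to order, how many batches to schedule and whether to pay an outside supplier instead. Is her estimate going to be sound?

Most people would integrate that first spectrum and budget from it, just as she proposes. But the early share is no ceiling on yield. Stirring worked-up emodin/oleum crude in acetonitrile/hexane at room temperature takes the extra sulfonic acid groups off the di- and trisulfonated products in about three hours. A single monosulfonic acid remains, and its isolated yield is roughly 75%. Her spreadsheet would book convertible material as waste, which could inflate the order or make outsourcing look necessary.

She should add that stir to the pilot, repeat the spectrum after one and three hours, and purify on silica with 10:1 ethyl acetate/ethanol. The calculation then uses what she actually isolates:

Emodin required = target mass × (270/350) ÷ fractional isolated yield.

Here 270 and 350 are the approximate molar masses of emodin and the product. At a yield of 0.75, five grams needs a little over five grams of emodin. That yield belongs to the one-millimole preparation and is not assured in larger batches. She should place the order once she has weighed the product of the stirred pilot.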